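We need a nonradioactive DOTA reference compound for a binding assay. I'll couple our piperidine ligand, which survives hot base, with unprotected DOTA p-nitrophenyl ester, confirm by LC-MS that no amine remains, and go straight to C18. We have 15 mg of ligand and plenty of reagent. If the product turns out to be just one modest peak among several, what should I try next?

It's tempting to blame incomplete coupling and add reagent, but you will have confirmed that there's no amine left to couple.

The weak point is judging success by a single peak. When a product has other sites that can be reversibly occupied, it gets spread over several peaks, and collecting one recovers only a fraction.

Your ligand may thus be fully conjugated, with some of its DOTA carrying one to three additional p-nitrophenyl groups. How they get there is unknown, but discarding them wastes your scarce ligand.

These adducts give the desired compound when warmed, so inspect the crude data before loading the column. Look for later peaks at successive steps of 121.02 above the product mass. If you find them, hold the stirred reaction at 70 °C for 3 hours, without first concentrating or acidifying it. Judge progress by their disappearance and the product's growth, since free p-nitrophenol also comes from excess reagent. Then cool and purify.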